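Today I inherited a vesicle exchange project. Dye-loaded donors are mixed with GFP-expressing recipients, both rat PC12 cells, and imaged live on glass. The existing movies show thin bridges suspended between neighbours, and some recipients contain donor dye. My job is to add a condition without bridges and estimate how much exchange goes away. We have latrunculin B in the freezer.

A rushed estimate would credit every labelled recipient to bridges, including those that took up loose dye, so I need an inhibitor arm. Would latrunculin mislead me? It would in Dictyostelium, where it multiplies nanotubes and 50 µM cytochalasin D is the appropriate control. These are rat cells, however, whose bridges depend on F-actin and are suppressed by latrunculin. I will use our latrunculin B with a matched DMSO control, confirm bridge loss in live cells, and report vehicle minus treated as latrunculin-sensitive exchange.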